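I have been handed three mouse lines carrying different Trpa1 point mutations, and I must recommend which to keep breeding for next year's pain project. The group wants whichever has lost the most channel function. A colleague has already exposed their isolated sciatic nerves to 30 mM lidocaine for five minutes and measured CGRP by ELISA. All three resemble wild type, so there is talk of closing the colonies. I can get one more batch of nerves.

These readings combine secretion through TRPA1/TRPV1 with secretion that bypasses them. At 30 mM, wild-type output drops while the bypass, fed partly by internal calcium stores, appears. Even a double knockout can look normal, so I cannot close any colony on these numbers.

I will spend the whole batch at 10 mM, where losing either channel removes over 90% of release. Each nerve gets one five-minute exposure, with wild types alongside. I will subtract the preceding baseline and base my recommendation on which line falls furthest below wild type.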